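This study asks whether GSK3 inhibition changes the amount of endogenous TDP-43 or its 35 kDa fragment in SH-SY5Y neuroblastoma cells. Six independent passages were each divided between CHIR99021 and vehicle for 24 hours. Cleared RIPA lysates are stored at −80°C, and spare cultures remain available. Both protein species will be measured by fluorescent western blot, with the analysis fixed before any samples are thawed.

We will use the mouse monoclonal Abcam ab57105 as the primary antibody. Proteintech 10782-2-AP is adequate for full-length TDP-43, but can miss the basal fragment even though its immunogen overlaps it. GSK3 inhibition may remove half or more of the fragment while leaving full-length protein little changed, so that choice could produce a false negative.

1. We will first test both antibodies on spare vehicle lysate. The preference derives from a single laboratory without systematic titration, other laboratories report mixed results, and lots may differ.
2. Equal protein amounts will be separated on 4–12% gels and wet-transferred to PVDF, keeping each pair together. Blocked membranes will receive primary at 1:1,000 overnight at 4°C, followed by near-infrared anti-mouse secondary. A loading control will occupy the other channel.
3. We will acquire an unsaturated image of the 43 kDa band and an overexposed view to find the fragment. Each band will be quantified from raw data in which it is unsaturated, after checking for spillover into the 35 kDa region.
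4. Analysis will proceed only if the vehicle fragment would stay measurable after losing more than half its intensity. An absent band will prompt an antibody review, since extending exposure also increases background.
5. After local background subtraction, we will calculate full-length/loading control, fragment/loading control and fragment/full-length. Each will be divided by its matched vehicle value and summarised across passages with a confidence interval. Concordant fragment ratios will count against a normalisation artefact.
6. Spare cultures will provide identity controls. TDP-43 knockdown should weaken both bands. A caspase-generated fragment should rise with staurosporine and fall with Q-VD-OPh.
7. Any decrease will be reported as less soluble fragment, because this assay cannot separate reduced cleavage from faster clearance or aggregation.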